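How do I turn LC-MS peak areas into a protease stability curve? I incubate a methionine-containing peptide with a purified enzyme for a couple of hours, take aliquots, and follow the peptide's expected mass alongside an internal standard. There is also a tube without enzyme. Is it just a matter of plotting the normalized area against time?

Count the oxidized full-length peptide too. It is still uncleaved and can approach half the total within two hours, so omitting it makes oxidation look like proteolysis. In every aliquot, record the parent ions and those 16/z and 32/z higher, where z is the charge. Integrate each form at its own retention time, add the areas, divide by the internal standard, and express the result as a percentage of time zero. Your enzyme-free tube cannot reliably correct for this, because oxidation may depend on the enzyme preparation.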